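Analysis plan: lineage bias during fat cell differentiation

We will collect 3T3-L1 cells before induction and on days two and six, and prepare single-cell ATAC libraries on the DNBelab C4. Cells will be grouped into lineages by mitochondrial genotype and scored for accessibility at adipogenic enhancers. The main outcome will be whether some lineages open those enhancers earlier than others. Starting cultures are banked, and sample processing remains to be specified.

The customary preparation borrows formaldehyde fixation from 10x, but on C4 it yields only about 10–20% mitochondrial fragments in this line. Thin coverage would leave lineages poorly assigned and could hide differences in timing.

We will instead fix each harvest in 1 mL of precooled absolute methanol for 10 minutes on ice, then wash, permeabilize and tagment. We expect roughly 60–70% mitochondrial fragments in the starting cells, with stronger transcription start site enrichment. After aligning with nuclear mitochondrial copies masked, we will assign lineages and compare their enhancer scores over time.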